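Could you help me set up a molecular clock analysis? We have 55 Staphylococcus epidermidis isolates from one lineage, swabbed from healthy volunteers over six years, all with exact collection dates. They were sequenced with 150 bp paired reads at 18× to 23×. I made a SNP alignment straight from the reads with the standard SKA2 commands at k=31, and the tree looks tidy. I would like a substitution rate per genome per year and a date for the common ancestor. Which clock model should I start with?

Rebuild the alignment before choosing a clock. At your depth, SKA2's default minimum k-mer count of 5 throws away real sequence along with errors. Because sites must survive in most isolates, your alignment may lack over half its SNPs while still giving a tidy tree. That would depress the rate and weaken the dating.

1. Run `ska cov` at k=31 on several read sets, including the shallowest. Check the fitted histogram and take its suggested cutoff, or the trough for greater sensitivity.
2. Repeat `ska build` from the FASTQs with that `--min-count`. I expect about 3.
3. Compare `ska nk` totals with the roughly 2.5 Mb genome. Shortfalls suggest dropout, and excesses suggest errors or contamination.
4. Regenerate the alignment and distances, checking missing sites and neighbouring thresholds. If results keep shifting, map the reads or sequence deeper.
5. Then screen for recombination, test for temporal signal, and compare strict and relaxed clocks.

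Don't rescale a rate from the old alignment, since your exact loss is unknown. Report depth and threshold, and allow for about 10% of SNPs still being missed.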